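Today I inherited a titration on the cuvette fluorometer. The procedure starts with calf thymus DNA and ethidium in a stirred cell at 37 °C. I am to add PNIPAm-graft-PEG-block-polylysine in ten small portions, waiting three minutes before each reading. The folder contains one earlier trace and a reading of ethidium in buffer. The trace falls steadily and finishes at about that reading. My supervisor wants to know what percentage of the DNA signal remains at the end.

I need to know what the cell would read at each step if it held no DNA. Ethidium in buffer only answers that before the first addition. This kind of polymer can take roughly a quarter off the dye's own fluorescence, so the baseline may be sinking as I titrate. A trace ending at the original dye level could still include substantial emission from DNA-bound ethidium. Repeating the same trace would just reproduce the error.

I will therefore run the whole titration again without DNA.

1. I will give a DNA-free cell the same ten polymer additions, with identical dye, buffer, volumes, waits and temperature. This supplies P at each step, alongside S from the DNA cell.
2. In the same session, with unchanged settings, I will read dye alone (B) and DNA with dye (D). Both get buffer in place of polymer so that dilution matches.
3. At every addition I will calculate the fraction quenched, q = 1 − P/B. If it remains zero within error, B is a sufficient blank.
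4. My reported value will be 100 × (S − P)/(D − B). D never meets polymer, so its background is still B.

I cannot simply lower the old baseline by 25%. That number has little evidence behind it and may not hold in my buffer at 37 °C. Until the new run is finished, my supervisor gets a provisional range only.

Afterward I will see whether the corrected trace plateaus. Any raw reading below B would hint at quenching, but staying above B would not exclude it. Even my correction is approximate, because complexed polymer may behave differently and intercalated ethidium may also be dimmed. I will describe the endpoint as relative dye accessibility, confirm binding with a gel shift, and leave compactness to light scattering.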